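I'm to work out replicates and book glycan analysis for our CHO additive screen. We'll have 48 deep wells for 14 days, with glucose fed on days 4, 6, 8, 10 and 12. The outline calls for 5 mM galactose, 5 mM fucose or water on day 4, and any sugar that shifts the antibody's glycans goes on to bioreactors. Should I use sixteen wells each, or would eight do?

Before counting wells, I need a treatment capable of producing a signal. Each of these is a pinch of one nutrient in a steady stream of another much like it. That can leave the response far below its potential, and no amount of averaging restores it.

Sixteen wells could thus give me a very convincing zero for a useful sugar. Galactose and fucose can both disappoint on top of full glucose and still work when they displace a good part of it. I don't know whether proportion, total dose or timing accounts for that, and since other labs get mixed results, I want both regimens on the plate.

I'll spend the wells on levels. Galactose will replace 10, 21, 42 or 83% of the glucose mass at all five feeds, and fucose 8, 17, 33 or 67%. With the two bolus arms, that's ten conditions at four wells each, leaving eight glucose-only controls. I'll schedule glucose, viability and osmolality checks, book 48 glycan and titer samples, and send the smallest effective fraction with acceptable titer to the bioreactors.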